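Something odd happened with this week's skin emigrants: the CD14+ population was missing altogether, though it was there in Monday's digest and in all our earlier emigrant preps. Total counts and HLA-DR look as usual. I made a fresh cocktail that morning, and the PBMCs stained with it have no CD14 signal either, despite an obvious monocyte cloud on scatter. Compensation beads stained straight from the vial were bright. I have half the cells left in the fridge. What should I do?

Restain the remaining cells today, because the CD14 antibody was most likely left out of that morning's cocktail. The PBMC monocytes should have been bright, so this is a staining failure, and the bright beads suggest that the fluorochrome and detector are fine. Your CD14+ emigrants are probably still there.

Test on PBMCs first, so you don't spend the skin cells finding out. Stain one tube with the suspect cocktail if you have any left, one with that cocktail plus CD14 at your usual dilution, and one with CD14 alone from the vial. If adding CD14 restores the signal, it was omitted or badly underdosed. While they incubate, check that the cocktail and beads came from the same vial, and that you didn't pick up CD14 on another fluorochrome.

If CD14 alone also fails, try another vial or clone, since beads capture antibody whether or not it still recognises its antigen. If it works alone but not in the mix, look at the uncompensated data and the channel assignment, then remake the cocktail.

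Once the PBMCs look right, wash and count the emigrants, Fc block, and stain for 20 to 30 minutes at 4 °C with a fresh cocktail, ticking off each antibody as it goes in. Include a viability dye, as they'll have lost some condition in the fridge, and run PBMCs alongside. If the cells you saved are already stained and unfixed, just add CD14 and refresh the viability stain. If you can't get on the cytometer today, stain now with a fixable viability dye, fix in 1 to 2% paraformaldehyde for 15 minutes, wash and run tomorrow.

Note the storage time with the result, because selective death can shift subset frequencies. If viability is poor, use the restain only to confirm that the population is present. The original run is still usable for total counts and any gates that don't depend on CD14.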